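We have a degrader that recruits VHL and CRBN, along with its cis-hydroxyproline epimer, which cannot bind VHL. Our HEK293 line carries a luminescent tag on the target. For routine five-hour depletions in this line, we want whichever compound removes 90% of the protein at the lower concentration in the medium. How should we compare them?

You have one route disabled and a readout of the total, an arrangement that often hides a contribution. Golgi export, for example, can look normal without the sorting factor AP-1 because cargo leaves through other tubules.

Likewise, your epimer still uses CRBN, and may match or beat the parent, probably by reaching higher intracellular levels. That would mislead anyone estimating VHL's share.

But the error arises only when you assign the result to a ligase. You are choosing by concentration in the medium, in the very cells you will use. If better exposure makes the epimer work at a lower dose, it wins fairly.

Run ordinary dose curves side by side, with replicate wells and vehicle controls. Read them at five hours, and choose the compound that reaches 90% depletion at the lower dose.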